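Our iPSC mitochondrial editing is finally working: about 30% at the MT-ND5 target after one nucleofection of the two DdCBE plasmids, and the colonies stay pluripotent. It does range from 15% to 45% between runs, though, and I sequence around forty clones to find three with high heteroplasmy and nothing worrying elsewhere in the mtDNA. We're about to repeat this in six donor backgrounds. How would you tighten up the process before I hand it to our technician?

I'd sort for cells that received both monomers, since variable co-delivery is the likeliest cause of your spread.

1. Give each monomer a different fluorescent marker and sort double positives at 48 hours. Compare medium and bright gates once, because high expression also increases off-targets.
2. Fix the inputs, starting with one endotoxin-free prep per plasmid, a million cells at 70% confluence, 2 µg of each plasmid and ROCK inhibitor.
3. Sequence the pool at day seven, and only clone above a set threshold, say 40%.
4. Screen clones by amplicon, reserving whole-mtDNA sequencing for the best, against their own donor.
5. Recheck heteroplasmy, karyotype and plasmid integration at banking.

If sorting hurts survival, try modified mRNA. If off-targets cause most rejections, use high-fidelity DddA variants, or lower expression with a hammerhead ribozyme before the polyadenylation signal, T2A linkage of the monomers, or both. T2A also ensures co-delivery, though cloning may need the inhibitor DddIA. Pilot this in one line, since target editing may fall too. Check each donor's TALE sites for polymorphisms first, and have your technician run your current line alongside.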